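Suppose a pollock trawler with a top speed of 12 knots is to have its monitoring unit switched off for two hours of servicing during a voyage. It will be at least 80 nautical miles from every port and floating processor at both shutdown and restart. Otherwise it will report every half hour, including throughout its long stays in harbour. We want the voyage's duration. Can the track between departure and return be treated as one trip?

Splitting at port polygons goes wrong when a vessel makes a call that leaves no position inside a zone. Two trips then appear as one. For this interruption, the question is whether any call could fit inside it.

1. Let d₁ be the distance from the last position before shutdown to a given port or processor, and d₂ the distance from that site to the first position after restart. A visit requires travelling at least d₁ + d₂. Routing around land can only add distance.

2. Let v be the vessel's top speed and s the time spent alongside. The shortest interruption that can contain a visit is T = (d₁ + d₂)/v + s.

3. Set s to zero, which gives a visit its best chance of fitting. Both distances are at least 80 nautical miles for every site, so T is at least 160/12, or about 13.3 hours.

4. Compare that with the two hours available. The vessel can cover only 24 nautical miles in that time, less than a third of the distance one way. Even a generous 14 knots would require more than 11 hours for the round trip. No call can occur during the servicing.

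5. Consider the rest of the track. Reporting is regular and harbour stays are long, so the departure and return both leave positions inside correctly drawn port polygons. There are no missing boundaries to reconstruct.

6. Take the departure time from the outward polygon crossing and the return time from the next inward crossing, allowing for travel between the boundary and dock. Duration is return time minus departure time. The two silent hours stay in the total, because the vessel spends them at sea.

Keep the track whole, count one trip, and time it with the port polygons as usual.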